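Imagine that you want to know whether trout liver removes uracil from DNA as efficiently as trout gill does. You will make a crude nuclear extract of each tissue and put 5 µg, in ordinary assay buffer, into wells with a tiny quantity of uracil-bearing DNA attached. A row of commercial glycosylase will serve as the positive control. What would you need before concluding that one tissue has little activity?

A quick reading could label an enzyme-rich tissue as deficient, and your positive control would let the mistake through. That row tells you the assay works when there is no extract in the well.

Consider what human HepG2 nuclear extract does. It has plenty of uracil glycosylase, but it also blocks excision from immobilized DNA. Your instinct is to add more, and the signal goes down. So you dilute, and you get faint, unreliable cleavage. What works is having 1 µg/ml herring sperm DNA there as a competitor from the beginning.

Will trout do the same? Perhaps, and one plate will tell you. Take each tissue through a series of loads, say 0.2, 0.5, 1, 2.5 and 5 µg. Set up the series twice, once with competitor and once without. Do likewise for the commercial enzyme, and include DNA lacking uracil so that you don't count general nuclease activity as repair.

Now look for more uracil-dependent cutting in the extracts with no change in the pure enzyme. If you see that, put competitor in every well and compare liver with gill at a load where both respond proportionally.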